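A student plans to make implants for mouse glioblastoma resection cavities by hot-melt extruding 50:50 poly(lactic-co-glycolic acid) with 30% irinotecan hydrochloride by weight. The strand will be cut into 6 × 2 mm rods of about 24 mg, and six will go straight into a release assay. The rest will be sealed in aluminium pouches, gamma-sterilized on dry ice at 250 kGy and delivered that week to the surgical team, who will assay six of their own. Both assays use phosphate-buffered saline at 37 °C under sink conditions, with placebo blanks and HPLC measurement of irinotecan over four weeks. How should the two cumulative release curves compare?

Let's start with what separates our two sets of rods: one has been irradiated. Gamma sterilization suits materials whose function survives some broken bonds, and the customary dose is about 25 kGy. Here we have ten times that, applied to a polymer whose chain length sets its release timing.

PLGA mainly undergoes chain scission under irradiation. Even 25 kGy measurably lowers its molecular weight, and at 250 kGy we might roughly expect a loss of half or more. Shorter chains take up water more readily and need less hydrolysis before they dissolve, so erosion begins earlier. Does the packaging rescue us? Dry ice limits heating and radical movement, and foil excludes moisture, but neither stops gamma rays from breaking bonds.

Could the high drug loading hide the difference? At 30%, some irinotecan will escape through connected pores whatever the chain length, so the initial bursts may be similar. However, nearly all the drug would have to leave that way for the curves to match, which is unlikely in a dense 2 mm rod. Radiolysis could also destroy some irinotecan and lower the HPLC plateau, though in a cold, dry solid that is probably the smaller effect.

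So we expect the surgical team's curve to run ahead of the student's, with a shorter lag, possibly a larger burst and an earlier plateau. We should check whether 250 is a slip for 25 kGy, then measure release and molecular weight on rods sterilized at the intended dose before any are implanted.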